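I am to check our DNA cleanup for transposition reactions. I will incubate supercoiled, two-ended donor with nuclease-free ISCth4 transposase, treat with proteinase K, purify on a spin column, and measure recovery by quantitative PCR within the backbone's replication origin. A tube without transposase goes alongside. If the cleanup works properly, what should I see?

An enzyme with several steps is getting just one form of DNA here, which gives me pause. A form that suits one step can stall another. ISCth4 integrates well into supercoiled targets, yet its end joining is detectable only on linearized donor, so anyone looking for Figure-eight junctions should cut before adding protein.

That can mislead only if the measurement depends on joining, though, and mine counts backbone copies. Joining may well fail in my tube, but it neither creates nor removes a copy of the origin. I should see about equal recovery in both tubes. I will use the donor uncut, as planned, and read any reproducible shortfall as a cleanup problem.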